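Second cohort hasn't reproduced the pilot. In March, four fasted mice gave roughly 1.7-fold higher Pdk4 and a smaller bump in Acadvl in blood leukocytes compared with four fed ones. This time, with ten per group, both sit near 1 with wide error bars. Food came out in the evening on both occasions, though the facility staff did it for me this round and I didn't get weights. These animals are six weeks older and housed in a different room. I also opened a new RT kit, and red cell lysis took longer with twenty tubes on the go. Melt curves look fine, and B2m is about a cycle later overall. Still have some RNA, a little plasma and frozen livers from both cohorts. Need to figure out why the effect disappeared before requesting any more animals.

My best bet is that four mice per group overestimated a small, noisy effect. Both genes are PPARα targets, and others, like Cpt1a, may not rise in fasted mouse PBMCs. Check the fast first: measure plasma beta-hydroxybutyrate and liver Pck1 and Cpt1a in both cohorts.

- If only the pilot shows raised ketones and liver induction, the second fast probably failed. Next time, use clean cages and record weights and timings.
- If both responded, rerun both cohorts' leukocyte RNA together with equal input and one RT kit. Recovery of the effect in cohort two implicates the RT. Add Srebf1, Insig1 and Scd1, which tend to fall with insulin in PBMCs after a 24-hour fast. This varies between labs, so check it in your leukocytes.
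- If the difference persists, check RNA integrity, since slow lysis could explain the later B2m. Lyse in small, mixed batches in future.

If everything passes, trust the larger cohort, and only pursue age or room if a modest effect would justify more animals.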